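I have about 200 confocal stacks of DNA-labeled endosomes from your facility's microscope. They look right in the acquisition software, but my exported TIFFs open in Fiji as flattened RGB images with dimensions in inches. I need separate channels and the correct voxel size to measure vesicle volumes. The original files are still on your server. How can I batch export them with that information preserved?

Convert the originals directly in Fiji with Bio-Formats, which reads the channels and calibration from CZI, LIF, ND2 and most other confocal formats. Your TIFFs were probably exported as display images.

Copy the originals locally, including any companion files. Open one with the Bio-Formats Importer, choosing Hyperstack and Composite. Under Image, Properties, check the channels, slices, pixel size and z-step against the acquisition software.

Then run this macro, changing the extension to match and choosing an empty output folder:

```
src = getDirectory("Originals");
dst = getDirectory("Output");
run("Bio-Formats Macro Extensions");
setBatchMode(true);
files = getFileList(src);
for (i=0; i<files.length; i++) {
  if (endsWith(files[i], ".czi")) {
    path = src + files[i];
    Ext.setId(path);
    Ext.getSeriesCount(n);
    Ext.close();
    for (s=1; s<=n; s++) {
      run("Bio-Formats Importer", "open=[" + path + "] color_mode=Composite view=Hyperstack stack_order=XYCZT series_" + s);
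      saveAs("Tiff", dst + files[i] + "_s" + s + ".tif");
      close();
    }
  }
}
```

Try it on two files first. Each stack becomes a calibrated multichannel TIFF, which Split Channels will separate for 3D Objects Counter. If Bio-Formats cannot read your files, export OME-TIFF from the acquisition software at the original bit depth.

Axial blur inflates the volumes of small endosomes, so compare only stacks with matching acquisition settings and the same thresholding method.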